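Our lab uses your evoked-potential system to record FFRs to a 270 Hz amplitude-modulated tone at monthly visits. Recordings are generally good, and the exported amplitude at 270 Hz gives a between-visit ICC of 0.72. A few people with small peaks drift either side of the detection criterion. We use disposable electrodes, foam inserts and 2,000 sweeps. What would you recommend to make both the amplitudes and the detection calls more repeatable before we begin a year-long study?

I would first increase to 4,000 to 6,000 accepted sweeps. An ICC of 0.72 is respectable, and small peaks will naturally cross the criterion as the noise varies. Doubling the sweeps cuts residual noise by about 30%, and tripling cuts it by about 40%. If time is tight, record to a fixed noise target, ideally a third or less of the smallest amplitude you care about. Avoid stopping as soon as a response passes, because that inflates false positives.

Next, standardise the visit. Use the same time of day, a reclined position with the neck supported, and the same activity, such as a silent film. Measure electrode positions, and keep impedances below 5 kΩ and within 2 kΩ of each other. Keep each person's ear, tip size and insertion depth constant, and check earphone output weekly.

Export the noise in neighbouring frequency bins alongside the 270 Hz amplitude. Noise inflates small peaks, so subtract mean noise power from peak power when comparing visits. Also check how the polarities are combined: add them if 270 Hz is your modulation rate, and subtract them if it is the carrier.

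Make amplitude your main outcome and keep the values from undetected visits, since dropping them biases the results upwards. For detection, fix the criterion in advance and give every recording an inconclusive label if it fails with noise above your target. If 270 Hz is the carrier, also count a response at either sideband (270 Hz ± the modulation rate), since some people respond more strongly there. Skip any sideband on a mains or envelope harmonic, and correct for the number of frequencies tested. If some peaks stay marginal in quiet recordings, pilot a level 5 to 10 dB higher or a vertex to nape montage, then use the better protocol for everyone.

Before starting, test 10 to 15 people twice, including the borderline ones, with two blocks per visit. If blocks differ as much as visits do, more averaging should help. If visits differ more, work on placement and participant state. Multiplying the within-person standard deviation across visits by 2.77 estimates the smallest individual change you can trust.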